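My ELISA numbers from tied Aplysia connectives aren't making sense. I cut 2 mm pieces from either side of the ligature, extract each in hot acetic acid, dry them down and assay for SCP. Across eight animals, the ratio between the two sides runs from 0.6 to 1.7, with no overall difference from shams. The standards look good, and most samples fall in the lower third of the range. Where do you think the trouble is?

My best bet is that the pieces contain too little SCP to measure precisely, so assay error and variable recovery swamp the ratio. Reconstitute in less buffer, include 0.1% BSA, use low-binding tubes, and pool two or three animals. Spike one extract before drying and serially dilute another. Poor recovery or nonparallel dilution points to losses or interference from residual acid or salt.

If those checks pass, SCP may be changing on both sides, since connectives carry axons running both ways. Compare your existing absolute amounts per millimeter with shams, because ratios would hide this. Look for loss too, since disconnected axons can lose peptide without any buildup across the tie.

If neither side has changed, suspect a loose knot or too little time. Tie two firm ligatures in vivo, wait three days at about 15 °C, and immunostain a few connectives to see where to cut. The timing for SCP in connectives is uncertain, so add a later point.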